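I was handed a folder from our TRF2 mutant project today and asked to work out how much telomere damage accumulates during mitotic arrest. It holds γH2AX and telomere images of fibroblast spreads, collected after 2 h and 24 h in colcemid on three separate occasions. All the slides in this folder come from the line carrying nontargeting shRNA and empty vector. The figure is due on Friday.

Can I use the early slides as my inherited baseline? I couldn't assume so for the TRF2 mutants, where a substitution might bring deprotection forward from its normal onset at around four hours. For those I would need interphase nuclei too. But this line has neither a TRF2 knockdown nor a replacement protein, so its shelterin is intact and the customary timing applies. I'll score both harvests, take the 24 h mean minus the 2 h mean for each occasion, and plot those values as the mitotic contribution.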